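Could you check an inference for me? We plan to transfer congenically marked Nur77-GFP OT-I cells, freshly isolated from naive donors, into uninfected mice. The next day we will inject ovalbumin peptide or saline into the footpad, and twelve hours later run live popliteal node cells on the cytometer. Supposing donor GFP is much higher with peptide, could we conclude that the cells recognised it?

Loss of fluorescence on fixation is the usual worry, but you are running live cells.

You are letting one reporter measurement stand for recognition, which misleads wherever the reporter stops distinguishing stimulated cells from unstimulated ones. In chronic Toxoplasma infection, expanded cells can show the same GFP with and without antigen at day seven, so dye dilution against a parental-strain infection has to decide. The reason is unknown, though culture carryover, induction by infection and fading of an earlier signal are all candidates.

Your design has no culture, no infection and no week of waiting. Naive cells responding to peptide within hours are the reporter's standard use. Go ahead as planned: gate on the congenic marker and compare GFP between peptide and saline recipients. A reproducible rise would show recognition.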